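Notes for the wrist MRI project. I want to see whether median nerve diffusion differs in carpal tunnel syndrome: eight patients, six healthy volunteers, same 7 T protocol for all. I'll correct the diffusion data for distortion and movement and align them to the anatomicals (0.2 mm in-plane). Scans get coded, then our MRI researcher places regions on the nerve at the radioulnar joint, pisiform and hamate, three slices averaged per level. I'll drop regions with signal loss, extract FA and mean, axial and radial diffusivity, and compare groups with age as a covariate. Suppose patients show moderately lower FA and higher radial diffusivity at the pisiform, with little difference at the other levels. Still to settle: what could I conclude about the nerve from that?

Water in a healthy nerve moves more easily along the fibres than across them. Higher radial diffusivity means freer movement across them, and that lowers FA if axial diffusivity changes little. The two findings are therefore largely one observation. The location makes sense, because the pisiform marks the tunnel inlet, where the nerve typically swells just proximal to the compression.

Could partial volume produce this? The diffusion voxels will be coarser than the 0.2 mm anatomicals, so those at the nerve's edge will include surrounding tissue. To create the difference, that mixing would have to be worse in patients. Their nerves should be larger at the pisiform, making edge voxels a smaller share of the region, so the size effect would tend to lower FA more in the volunteers. With aligned images and regions placed inside the nerve, it is an unlikely explanation. The shared protocol, coded scans and age adjustment cover the other obvious sources of bias, and a general difference in scan quality should not single out one level.

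Oedema, enlarged extracellular space and myelin damage can all raise radial diffusivity, and the tensor cannot separate them. With eight patients and six volunteers, the size of the effect will be imprecise, so I'll show individual values and confidence intervals at all three levels. Small differences at the radioulnar joint and hamate could easily be missed.

Provided the interval at the pisiform supports a difference, I can conclude that the median nerve in these patients has altered microstructure, most evident at the tunnel inlet, with less restricted diffusion across its fibres. That is consistent with compression-related oedema, myelin damage or both, and is a preliminary group-level finding worth confirming in a larger cohort.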